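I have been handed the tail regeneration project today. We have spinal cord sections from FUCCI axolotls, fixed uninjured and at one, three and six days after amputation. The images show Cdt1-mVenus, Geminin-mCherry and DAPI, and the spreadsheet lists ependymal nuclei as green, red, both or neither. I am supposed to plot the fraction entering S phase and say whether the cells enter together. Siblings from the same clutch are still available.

I am tempted to rename the "both" column G1/S, but this reporter is double-positive twice. Cdt1-mVenus returns before division, so cells from G2/M through mitosis land in that column too, and each would inflate my answer.

I will first pull out mitoses by their condensed chromatin. Of the rest, green alone is G0/G1, red alone is S/G2, and both is "G1/S or G2/M." Dark nuclei stay unassigned. They should be rare in ependyma, so finding many would send me looking for silencing or signal loss. The existing images can take me no further.

To split the class, I need the siblings labeled with EdU right up to fixation. Duration matters most. A short pulse would miss both groups, since one has not detectably started replicating and the other has finished. Labeling must reach back beyond G2 plus M, about 9 hours here, without letting labeled daughters reach their next G1/S. I will pilot 12 hours.

EdU-negative double positives will count as G1/S and EdU-positive ones as G2/M. For each animal, I will multiply the double-positive fraction by its EdU-negative share to get the G1/S fraction.

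Before trusting that, I need label in mitoses and most red-only nuclei, and essentially none in green-only nuclei. Unlabeled mitoses mean I lengthen the pulse. Many labeled green-only nuclei mean I shorten it.

Synchrony needs the whole time course, since one fraction shows neither synchrony nor proliferation rate. I will look for a transient double-positive peak as G0/G1 falls, followed by rising S/G2 and mitosis. An early regeneration peak should be nearly all G1/S, but I cannot borrow that proportion for uninjured cord, where evidence is thin.

Other labs report mixed results, so this may not hold in our animals. I will follow some cultured cells through a full cycle to check the color order.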